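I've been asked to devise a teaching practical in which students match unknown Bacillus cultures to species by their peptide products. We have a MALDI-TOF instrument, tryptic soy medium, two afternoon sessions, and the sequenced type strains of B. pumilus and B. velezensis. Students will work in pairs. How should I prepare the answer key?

Each species will be represented by a single collection stock, which I'd be assuming is typical. Such stocks can have peculiarities of their own that get mistaken for faults in the work. Hamster cells used as receptor-free controls can take up particles aimed at human EGFR, probably through their own version of the receptor, and the uptake gets mislabelled nonspecific.

My error would run the other way: expecting an activity that's missing. The B. pumilus type strain shows no pumilacidin, for unknown reasons, although it has the genes. A key drawn from genomes would penalize students who did everything correctly.

Since neither type status nor a cluster guarantees a lipopeptide, I'll write the key from spectra of our actual strains, checked by fragmentation and medium blanks. Every pair will also get a proven pumilacidin producer. They'll extract cell surfaces with 50% acetonitrile and 0.1% trifluoroacetic acid, since that's where pumilacidins collect, and spot supernatants separately. Since B. velezensis also makes plantazolicin, I'll accept that peak near m/z 1336.5 for the B. pumilus type strain only when bacillomycins and fengycins are absent, and give no identification credit for supernatant bacillibactin at 883.4, which many species share.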